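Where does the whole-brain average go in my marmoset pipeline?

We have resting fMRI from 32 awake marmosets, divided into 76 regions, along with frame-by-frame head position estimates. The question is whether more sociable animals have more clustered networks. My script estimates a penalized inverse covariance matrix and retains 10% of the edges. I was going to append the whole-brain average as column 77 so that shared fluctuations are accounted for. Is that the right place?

Take it out upstream. For each region, fit x = a + b·g + e by ordinary least squares, with g as your whole-brain average. Then run graphical lasso on the 76 residual columns. Keep your usual drift, tissue and 24-term motion cleanup too.

The concern is that restless animals can get different clustering values just by moving. Graphical lasso largely escapes this in dense networks, but your 10% falls within the vulnerable range of roughly 5–25%. Prior regression weakens the link to motion, whereas column 77 should do essentially nothing. One unproven explanation is that the penalty shrinks away that column's connections, while least squares subtracts its contribution in full.

This is not established for marmosets, so plot the correlation between clustering and mean framewise displacement across matched densities, with and without regression. If you try column 77, see whether it gains edges or alters any others.

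Finally, include mean displacement and each animal's average pairwise correlation as covariates when testing sociability. Report both pipelines, since global regression can itself distort comparisons between animals.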